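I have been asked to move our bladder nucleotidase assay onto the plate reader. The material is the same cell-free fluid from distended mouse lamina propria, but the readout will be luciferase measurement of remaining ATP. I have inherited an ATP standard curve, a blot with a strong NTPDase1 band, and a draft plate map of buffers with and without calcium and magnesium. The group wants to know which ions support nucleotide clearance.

I should add wells that start with ADP and give them their own readout. Luciferase reports only ATP, and in this fluid magnesium with EGTA can make ATP vanish sooner while ADP breakdown stops. I could end up announcing faster clearance when the nucleotide is simply piling up as ADP. Nor can I lean on the blot, since NTPDase1 works with either ion and would lead me to expect mild slowing.

I will harvest in normal buffer and discard the tissue first, keeping release out of the comparison. Each 3 ml portion goes down to 80 µl on a 10 kDa filter, gets two washes in its test buffer, and comes back to 200 µl. My controls need the same spins.

The map needs both ions (1.8 mM calcium, 1.2 mM magnesium), calcium alone, magnesium plus 5 mM EGTA, EGTA alone, and EGTA plus 5 mM EDTA as the negative control. Each gets separate 2 µM ATP and ADP reactions at 37°C, with enzyme-free partners. I will quench aliquots in cold pH 4 buffer every two minutes for ten minutes, then occasionally up to an hour.

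Luciferase itself needs magnesium and a suitable pH, so I need matched standards and proof that hydrolysis does not restart during reading. For the ADP wells I will use etheno-ADP and HPLC, with an etheno-ATP set alongside, calculating 100 × each species / total etheno-purines. Then I can compare full curves and see whether extra ADP reflects quicker supply, failed removal, or both. AMP arising only from ATP would call for an ENPP inhibitor to test for a bypass.

Not every lab sees the same behavior, so I must verify it in our material. I will include calcium add-back and chelator-free calcium omission, since EGTA also captures trace metals.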